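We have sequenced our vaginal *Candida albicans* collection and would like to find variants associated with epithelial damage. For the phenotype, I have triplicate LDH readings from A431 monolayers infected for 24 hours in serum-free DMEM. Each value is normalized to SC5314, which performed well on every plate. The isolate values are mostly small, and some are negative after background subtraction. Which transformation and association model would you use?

Remeasure the phenotype before fitting anything. Serum-free DMEM leaves most vaginal isolates without the hyphae needed to injure cells, while the unusually filamentous SC5314 still performs. Your values may therefore be largely noise, which no transformation can repair.

Repeat the infections in serum-free, phenol red-free RPMI-1640 for 24 hours, at a yeast-to-cell ratio of 1:100. Begin with a subset to verify filamentation and reproducible release above uninfected controls. Then score the whole collection in independent runs and take those scores into the association analysis.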